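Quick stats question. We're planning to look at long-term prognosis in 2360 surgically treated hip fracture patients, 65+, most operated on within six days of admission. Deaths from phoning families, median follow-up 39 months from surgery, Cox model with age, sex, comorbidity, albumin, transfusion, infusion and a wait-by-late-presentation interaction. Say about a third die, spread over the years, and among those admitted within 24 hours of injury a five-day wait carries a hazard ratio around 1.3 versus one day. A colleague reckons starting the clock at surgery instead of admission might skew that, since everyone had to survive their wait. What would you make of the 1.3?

On its face, it means that among prompt arrivals, those who waited five days have about a 30% higher death rate after surgery than otherwise similar patients who waited one.

Your colleague is thinking of immortal time, but that arises when the wait is counted as survival in people who had to live through it to be included. Starting at surgery counts none of it. Moving the clock would shift these two groups by just four days relative to each other, against roughly 1,200 days of follow-up. With nearly 800 deaths spread over years, the risk sets would barely change. Anyone who died waiting is missing, but that is usually a small fraction over so few days, and losing the frailest long waiters would, if anything, pull the ratio slightly towards 1.

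So keep the clock at surgery. The 1.3 stands, and I'd report it with its confidence interval as the adjusted association between waiting and long-term mortality in operated patients admitted within 24 hours.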